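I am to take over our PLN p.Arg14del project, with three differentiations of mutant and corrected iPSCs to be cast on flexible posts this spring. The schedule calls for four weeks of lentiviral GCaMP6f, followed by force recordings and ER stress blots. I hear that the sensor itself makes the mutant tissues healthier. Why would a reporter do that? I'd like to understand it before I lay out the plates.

GCaMP has to bind Ca²⁺ to report it, so expressing it means keeping an extra Ca²⁺ buffer in the cells for weeks. That is probably why the mutants gain force and lose some of their stress signal. Viral exposure alone won't explain the force, since the sensor outperforms empty virus.

If I assume buffering is the whole story, an unrelated buffer ought to do the same. Parvalbumin gets partway there: some stress markers improve, but force shows no clear gain. Perhaps too much of it is in the nucleus to help. Perhaps GCaMP has additional actions. I'll keep buffering as my likely explanation without calling it settled.

The plate layout doesn't have to wait for the mechanism, because an all-sensor experiment would make the disease look milder regardless. Each differentiation gets eight transduced and eight untransduced tissues per genotype to start with, measured at one age on one rig, with identical pacing and Ca²⁺. I'll image the transduced set, and use the untransduced set for the blots and for the deficit, 1 − (mean mutant force / mean corrected force).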